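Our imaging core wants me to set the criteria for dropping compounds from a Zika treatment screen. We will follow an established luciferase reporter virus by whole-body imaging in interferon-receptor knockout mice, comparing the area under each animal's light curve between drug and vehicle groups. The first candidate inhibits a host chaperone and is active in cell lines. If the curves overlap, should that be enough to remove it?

The natural first move would be to check the camera's sensitivity and the drug exposure, then accept overlapping curves as failure. Neither check shows that these animals' cells can respond. Trifluoperazine suppresses dengue in wild-type macrophages while leaving it untouched in macrophages from receptor-deficient AG129 mice. It might require interferon signaling, or the strains' genetic backgrounds might make the difference. If our candidate does something similar with Zika, even perfect imaging could lead me to discard it prematurely.

Before booking the instrument, I will culture bone marrow-derived macrophages from our knockout and from wild-type mice, infect them, and give each drug or vehicle. I will measure viral RNA and infectious titer and calculate inhibition against each strain's own vehicle. The cells must stay viable and the virus must grow in both, or the comparison tells me little.

If the knockout cells respond, overlapping curves at adequate exposure will justify removal. If inhibition appears only in wild-type cells, I will put the candidate on hold as unresolved and test it in interferon-competent primary human cells.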